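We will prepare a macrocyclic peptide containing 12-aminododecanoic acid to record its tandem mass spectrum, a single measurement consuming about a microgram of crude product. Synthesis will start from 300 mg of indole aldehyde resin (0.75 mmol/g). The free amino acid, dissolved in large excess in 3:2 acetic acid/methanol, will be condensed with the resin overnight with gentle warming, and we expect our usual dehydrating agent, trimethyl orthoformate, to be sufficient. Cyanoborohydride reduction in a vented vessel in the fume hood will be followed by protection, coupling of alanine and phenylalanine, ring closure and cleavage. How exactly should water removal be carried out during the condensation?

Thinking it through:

The scale determines how efficient water removal needs to be. The resin carries 0.225 mmol of aldehyde, so complete condensation releases about 4 mg of water, and the theoretical yield of macrocycle is on the order of 100 mg. The measurement needs about a microgram, so even an overall yield of 1% would provide roughly a thousandfold surplus.

The main chemical concern is that trimethyl orthoformate is not inert in warm acetic acid and methanol. It can convert a primary amine into formimidate, formamidine or formamide. However, the amino acid is in large excess, and soluble byproducts wash away. Slow acetylation of the amine is tolerable for the same reason.

Methyl esterification of the free carboxyl group matters more, because esterified chains could load onto the resin and then fail to cyclise. With no strong acid, only gentle warming, and a great excess of acetic acid competing for the same reaction, this should cause a partial loss at worst. The resulting linear ester would also be 32 Da heavier than the macrocycle, so precursor selection would exclude it. Incomplete imine formation would similarly reduce the yield, although condensation can continue as cyanoborohydride consumes the imine.

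None of these losses is likely to threaten a single spectrum, so the usual orthoformate treatment should be sufficient. Dissolve the amino acid in glacial acetic acid and dry methanol, add it to the swollen resin, and add the customary amount of trimethyl orthoformate directly. If a figure is needed, about five equivalents relative to resin, or 0.12 mL, is reasonable alongside ten equivalents of amino acid. Cap the vessel, agitate overnight with gentle warming, then cool and proceed to the vented reduction as planned. No sieves or azeotropic distillation should be needed.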